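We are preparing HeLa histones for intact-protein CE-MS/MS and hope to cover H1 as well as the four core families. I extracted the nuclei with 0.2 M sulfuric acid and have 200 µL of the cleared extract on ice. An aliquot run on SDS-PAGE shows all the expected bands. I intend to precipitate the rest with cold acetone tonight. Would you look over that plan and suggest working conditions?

Acetone is a reasonable choice for this sample. It becomes a concern when histones have been eluted from a gel into basic SDS buffer, where H1 can vanish from the profile and +98 Da satellites can form, probably because base promotes acetone condensation. Such eluates call for about 25% trichloroacetic acid. Your histones are in sulfuric acid, and only the aliquot on the gel met SDS, so you can proceed as planned.

1. Transfer the extract to an acetone-compatible tube with enough room, add about nine volumes of acetone chilled to −20 °C, and leave it at that temperature overnight.
2. Collect the precipitate at about 16,000 × g for 10 minutes at 4 °C.
3. Rinse it twice with cold acetone to clear residual acid, spinning after each rinse.
4. Let the solvent evaporate, dissolve the pellet in LC-MS water, and measure the protein before diluting it into your CE sample buffer.

As with any precipitation, run a little beside an equivalent amount of starting extract to check recovery.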